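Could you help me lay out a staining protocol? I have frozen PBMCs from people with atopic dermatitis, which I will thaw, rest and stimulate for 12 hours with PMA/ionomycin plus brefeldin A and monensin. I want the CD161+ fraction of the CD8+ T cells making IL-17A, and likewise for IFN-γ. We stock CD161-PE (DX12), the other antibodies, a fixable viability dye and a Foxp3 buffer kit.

Treat your CD161-PE as an intracellular antibody. Your stimulation sharply lowers CD161 at the membrane, apparently through internalization, so a conventional surface stain would make both fractions too small. DX12 can recover signal in cells prepared with your type of kit.

1. Carry an unstimulated aliquot from each donor through the whole procedure.
2. Stain for viability, then for surface CD3 and CD8.
3. Fix, permeabilize and block Fc receptors.
4. Incubate with DX12, anti-IL-17A and anti-IFN-γ together in permeabilization buffer for 30 minutes at 4°C.
5. Wash twice in the same buffer, acquire, and gate against permeabilized fluorescence-minus-one controls.

Within CD8+ T cells, divide each cytokine's CD161+ producers by its total producers. Describe this as surface plus intracellular CD161.

Full recovery has not been shown, so try both staining orders on a few donors. They should roughly agree without stimulation, while the ratio of stimulated to unstimulated CD161+ frequency should be closer to one with intracellular staining. If that ratio remains low, check viability and stimulate for less time.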